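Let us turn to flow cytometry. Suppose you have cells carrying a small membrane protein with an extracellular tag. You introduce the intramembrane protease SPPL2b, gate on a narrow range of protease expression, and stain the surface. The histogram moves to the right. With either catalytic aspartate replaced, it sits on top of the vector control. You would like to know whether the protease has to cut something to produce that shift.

A shift that vanishes with an aspartate mutation can reflect lost binding as well as lost cleavage. The catalytic aspartates may help hold and shelter an intact partner, so both mutants can fail for a reason unrelated to cutting. No gate separates those possibilities.

So add a PAL-motif mutant, which keeps both aspartates. Confirm that it localizes normally and cannot cleave a known substrate. From median fluorescence, calculate R = (mutant − vector)/(wild type − vector), with uncertainty across independent transfections. Stain permeabilized cells too, since surface signal also reflects trafficking. Alongside this, measure binding by co-immunoprecipitation, corrected for target recovery.

If that inactive mutant gives R near one, cutting is unnecessary. If the aspartate mutants have also lost binding, protection at the active site is the likely explanation. If every inactive mutant binds but loses the shift, favor proteolysis. If they all lose both, you cannot decide.

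This behavior is known from just one protein pair, and PAL mutations may disturb binding in others. That is why you measure it.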